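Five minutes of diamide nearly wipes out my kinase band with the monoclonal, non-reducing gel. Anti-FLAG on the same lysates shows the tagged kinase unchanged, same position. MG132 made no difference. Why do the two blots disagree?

Most likely diamide has oxidized a cysteine in or near the monoclonal's epitope, so the antibody no longer binds. The unchanged FLAG band shows that the tagged kinase is still there as a monomer, which argues against degradation or cross-linking and fits the MG132 result. Glutathionylation or a short-range disulfide can hide an epitope without shifting the band.

The quickest test is to split the same lysates, heat with and without 100 mM DTT, and probe with both antibodies. Leave empty lanes between the sets because DTT diffuses.

- If DTT restores the band, reversible oxidation is responsible. Check the antibody's immunogen for cysteines, then confirm with a cysteine-to-serine mutant, bearing in mind that the mutation itself may spoil binding.
- If it doesn't, suspect another modification at the epitope, particularly phosphorylation, since diamide triggers stress signalling. Try lambda phosphatase, and check that the antibody isn't phospho-specific.
- If the vanishing band is endogenous kinase running separately from the tagged one, they may be behaving differently. Look higher up the blot for disulfide-linked complexes.

For fresh lysates, include 20 to 50 mM NEM to prevent thiol exchange, with one untreated sample lacking NEM in case alkylation also blocks binding. Use FLAG or an antibody against another region to measure total kinase.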